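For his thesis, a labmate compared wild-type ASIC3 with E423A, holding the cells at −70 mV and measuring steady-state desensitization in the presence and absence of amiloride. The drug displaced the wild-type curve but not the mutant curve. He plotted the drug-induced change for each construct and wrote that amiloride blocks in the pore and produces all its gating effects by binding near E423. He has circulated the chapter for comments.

The conclusion outruns the evidence. Plotting only changes hides the fact that E423A itself moves the midpoint by roughly half a pH unit or more. A channel with disrupted desensitization could bind amiloride normally and show no shift. He should display the drug-free curves first.

The key missing experiment is wild type at +50 mV. He should run concurrent control and drug curves at both potentials with matched calcium and internal solution, adding amiloride only during conditioning. Steps of 0.05–0.1 units near the control midpoint, some acidic points, and Hill fits with free slopes will let him compare control-minus-drug midpoints.

He should expect the shift to nearly collapse as block weakens, which is hard to explain solely by a site outside the membrane field. Decay time and the pH 7 to pH 6 current ratio need their own comparisons, because those drug effects survive depolarization.

G445C coexpressed with wild type offers a pore cross-check with a normal baseline. Agreement would support pore involvement while leaving additional sites possible.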